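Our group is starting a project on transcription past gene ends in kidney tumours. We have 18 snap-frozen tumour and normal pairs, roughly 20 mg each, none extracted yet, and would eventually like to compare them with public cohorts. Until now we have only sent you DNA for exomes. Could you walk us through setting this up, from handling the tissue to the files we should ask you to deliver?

I would use stranded, rRNA-depleted total RNA sequencing, with paired 100 or 150 base reads and 80 to 100 million pairs per sample. Readthrough transcripts are scarce and often lack poly(A) tails, so poly(A) selection loses many.

Keep the tissue at minus 80 and ship it on dry ice. Have a frozen section checked for tumour content and necrosis, and record ischaemia times, since stress itself induces readthrough. If extracting yourselves, practise on spare kidney, then homogenise about 10 mg straight into lysis buffer without thawing. Use a column kit with DNase, or AllPrep if you want matched DNA. The DNase matters because genomic DNA mimics downstream transcription.

Aim for 500 ng with a RIN of 7 or above, although 100 ng usually suffices. Moderately degraded samples remain usable with DV200 above about 50%. Keep each pair together through extraction and library preparation.

Ask us for raw FASTQs, indexed GRCh38 BAMs, strand-specific bigWigs, gene counts, splice and chimeric junction files, and a QC report listing strand orientation and software and annotation versions. ARTDeco can quantify readthrough from the BAMs.

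TCGA's KIRC, KIRP and KICH cohorts are the natural comparisons, but their libraries are poly(A) selected and unstranded, so reprocess them and compare tumour versus normal changes within each cohort. Apply for dbGaP access now, as approval takes time.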